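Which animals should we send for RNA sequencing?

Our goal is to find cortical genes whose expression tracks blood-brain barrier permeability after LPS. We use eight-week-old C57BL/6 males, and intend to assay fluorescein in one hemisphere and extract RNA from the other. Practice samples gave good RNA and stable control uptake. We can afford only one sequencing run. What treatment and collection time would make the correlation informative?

Best answer: Sequence mice given two modest evening doses, collected a day after the second, along with matched controls. The usual single injection could waste your run. At 3 mg/kg, uptake may barely move, so you would correlate expression with noise. At 5 mg/kg, deaths can leave a biased set of survivors. Repeating 2 mg/kg tends to give reliable leak with very few losses.

Start with animals on 12 hours of light and 12 of darkness. Reserve one lot of E. coli O55:B5 LPS, make it 0.5 mg/mL in PBS, and allow each tube two thaws at most. An hour after the lights go out, inject 2 mg/kg or vehicle intraperitoneally under red light. Do the same the following evening, calculating from the original weights. Watch weight loss and humane endpoints throughout.

At 24 hours after dose two, give each mouse 100 µL of sodium fluorescein (100 mg/mL) under the skin. Anesthetize 45 minutes later, collect serum, and perfuse with cold heparinized PBS. Preserve one cortex for RNA, then weigh and homogenize the other.

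Combine its supernatant 1:1 with 2% trichloroacetic acid, and treat a 1:200 serum dilution likewise. Chill overnight, centrifuge, add an equal volume of borate buffer to the supernatants, and read against standards. Your permeability variable, in µL/g, is dilution-corrected dye per gram of cortex over dye per microliter of serum.

Rehearse this with a few animals before paying for libraries, because the dosing evidence is slim and not every lab sees the effect. Look for survival and uptake clearly above controls. Raised cortical Nos2 and Tnfa would support continuing inflammation. If uptake disappoints, audit lighting, timing and LPS handling first. Finally, include treatment group in your analysis, since a gene can correlate with uptake simply because LPS changes both.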